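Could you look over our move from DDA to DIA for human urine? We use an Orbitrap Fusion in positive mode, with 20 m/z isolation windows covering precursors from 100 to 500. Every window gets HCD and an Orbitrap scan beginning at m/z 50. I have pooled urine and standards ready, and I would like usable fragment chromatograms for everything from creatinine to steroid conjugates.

Your upper windows are at risk. In DIA, as in DDA, Fusion HCD fragments fade above approximately five times the first mass. A start of 50 suits a Q Exactive but here compromises windows beyond about 250.

Set the general start to 85, for coverage to around 425. Capture creatinine's small fragments with a separate scan from 50. If a conjugate needs much heavier fragments, try its heaviest needed m/z divided by five.

Reports from other labs are mixed, so verify that your conjugate standards' heavy fragment areas rise when only the start changes.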